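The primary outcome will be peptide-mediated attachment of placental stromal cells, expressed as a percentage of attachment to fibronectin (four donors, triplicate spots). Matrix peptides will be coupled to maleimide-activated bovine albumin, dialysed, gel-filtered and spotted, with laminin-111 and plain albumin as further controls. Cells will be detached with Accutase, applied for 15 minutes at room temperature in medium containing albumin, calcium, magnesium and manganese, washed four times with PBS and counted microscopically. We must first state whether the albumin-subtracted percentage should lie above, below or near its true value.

Maleimide-activated albumin captures peptides through their thiols, and the resulting conjugate adsorbs to the surface and presents those peptides to cell receptors. A short incubation followed by washing measures initial attachment, before cells can deposit much matrix of their own. Plain albumin measures what sticks to the carrier alone, and fibronectin sets the scale for each donor.

Plain albumin lacks maleimides, so any left on the conjugates could in principle tether cells through surface thiols and escape the subtraction. For that to matter, many would have to remain reactive until the cells arrived. Coupling consumes them, and the remainder progressively hydrolyse during the hours of dialysis, gel filtration and spotting. Albumin in the medium also supplies free thiols that compete for survivors. The cells then have only 15 minutes to form enough bonds to withstand four washes, so chemical tethering should contribute very little.

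For each donor, we will average the triplicates, subtract the albumin count from both the peptide and fibronectin counts, and express their ratio as a percentage. The four donors will be the independent replicates, with laminin-111 providing a second matrix comparison.

We expect the albumin-subtracted percentage to lie near its true value for these manganese-containing assay conditions. Attachment consistently above albumin will be read as peptide-mediated.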